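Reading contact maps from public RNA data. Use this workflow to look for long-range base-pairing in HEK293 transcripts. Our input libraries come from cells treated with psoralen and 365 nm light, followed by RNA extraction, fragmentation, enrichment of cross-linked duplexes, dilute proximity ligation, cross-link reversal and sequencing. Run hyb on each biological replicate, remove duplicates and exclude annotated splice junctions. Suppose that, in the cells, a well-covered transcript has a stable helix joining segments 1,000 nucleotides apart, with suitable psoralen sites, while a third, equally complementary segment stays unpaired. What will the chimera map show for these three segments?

The main thing to consider is whether pairings could change after lysis. Extraction removes proteins and disturbs structure, so your third segment could meet its complement in the tube. To mislead you, though, those new duplexes would have to survive enrichment and ligate about as often as the real one. Psoralen cross-links form only during irradiation, while the RNA is still in the cells, and they hold the true partners together covalently until after ligation. A duplex formed later has no cross-link and is depleted during enrichment. The cross-linked strands also snap back onto each other far faster than a free fragment can find them. Reassociation should therefore contribute only background.

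Random ligation between separate fragments is similarly limited. In dilute solution, the ends of a cross-linked duplex are at a much higher effective concentration relative to each other than to other molecules. Chance chimeras will occur, especially with abundant RNAs, but they should be scattered rather than forming a strong, reproducible cluster.

Mapping would matter if the third segment were so similar to the true partner that short read arms could not distinguish them. Equal complementarity does not require identical surroundings, and flanking bases will usually settle the assignment. It is worth checking for multimapping if the segments lie in repeats such as Alu elements.

You should see a clear cluster of chimeras joining the two paired segments in each replicate, appearing as an off-diagonal spot about 1,000 nucleotides from the diagonal, with arms that hyb can fold into the expected helix. That separation is no obstacle, because the cross-link holds the arms together after the intervening RNA is fragmented. The third segment should show few or no chimeras with either. Chimeras will be a small share of all reads, and their count indicates support for the helix rather than the fraction of transcripts paired.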